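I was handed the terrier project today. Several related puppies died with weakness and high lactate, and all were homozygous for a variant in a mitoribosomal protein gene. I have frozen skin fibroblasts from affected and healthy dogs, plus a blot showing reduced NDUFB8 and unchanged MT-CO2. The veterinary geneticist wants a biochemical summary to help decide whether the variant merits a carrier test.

Can I write "complex I only"? Not yet. MT-CO2 can hold steady in fibroblasts with defective mitoribosomes while complex IV fails, so that band cannot weaken the case for this variant. The evidence is sparse and comes from humans, so I need to check these dogs directly.

I'll thaw both sets, assay complex IV activity and probe a fresh membrane with a dog-reactive COX4 antibody, normalizing to total protein. Activity below the healthy range means deficiency. I'll write "unaffected" only if activity and several subunits hold up. Today, complex IV stays undetermined.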